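Ninety minutes of rest lets freshly broken mouse gut organoids tolerate a small dose of the immune signal interferon gamma. Dosed immediately, fewer of these tissue fragments establish. The mechanism is unknown, but the pattern is general: bench work puts cells into states that get mistaken for normal.

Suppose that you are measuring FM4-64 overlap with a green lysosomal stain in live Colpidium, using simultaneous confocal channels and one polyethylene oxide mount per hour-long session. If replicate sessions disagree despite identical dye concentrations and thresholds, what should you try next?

Look at how long specimens are held before capture, since cells can change in response to being held. Mounting is the counterpart of breakage, except that waiting prolongs the insult. In related Tetrahymena, apparent multivesicular phagosomes, possibly stress-related, collect FM4-64 and increase with slide age, especially in this polymer. If Colpidium forms them, they could lower or raise apparent lysosomal delivery, depending on whether they stain green. Test that suspicion:

1. Follow a pilot slide for large FM4-64-positive bodies enclosing vesicles.
2. Compare fresh and aged mounts equally long after labeling.
3. If the bodies develop, change slides before they become frequent.
4. With green hidden, inspect each cell's whole depth in the FM4-64 channel, and capture and quantify only cells with few or none.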